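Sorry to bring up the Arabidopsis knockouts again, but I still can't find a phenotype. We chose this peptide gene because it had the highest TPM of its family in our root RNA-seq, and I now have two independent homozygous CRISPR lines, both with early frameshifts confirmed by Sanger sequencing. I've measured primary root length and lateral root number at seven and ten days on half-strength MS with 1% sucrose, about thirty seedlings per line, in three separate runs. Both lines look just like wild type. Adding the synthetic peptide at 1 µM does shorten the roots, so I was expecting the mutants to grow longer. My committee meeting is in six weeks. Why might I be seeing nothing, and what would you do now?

Redundancy is the likeliest explanation. Single knockouts in Arabidopsis peptide families often look normal, and the highest TPM doesn't mean a gene is indispensable. Also, 1 µM peptide can activate receptors the native peptide never meets, so shorter treated roots needn't predict longer mutant ones. With two alleles and three runs, I'd trust your negative result and stop repeating that assay.

The next possibility is that the gene matters under other conditions, or for a subtler trait. Sucrose and plentiful nitrogen can mask root phenotypes. Less likely, the alleles still make peptide, because the mature sequence usually lies near the precursor's C terminus and a downstream start or altered splicing could preserve it. Check for an in-frame ATG that would retain a signal peptide, and sequence the mutant cDNA. If either looks suspicious, delete the peptide-coding region.

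This week, use public root single-cell data to find relatives expressed in the same cells, favouring those with similar mature peptides. Glance at the family's coverage in your own RNA-seq too, since reads piled in a long 3′ UTR can give a high TPM with little peptide-coding RNA. That's a long shot in plants, but if you see it in full-length libraries, re-rank the family by coding-sequence depth before choosing relatives. Then run qPCR on them in both mutants. Upregulation would support compensation, although unchanged levels wouldn't exclude redundancy. Order any available insertion lines and start a multiplex CRISPR construct against the closest two to four relatives, to transform into your knockout. That is the real test, but it will take months.

In weeks two to four, test both alleles without sucrose, on low nitrogen, and under one stress that regulates your gene in public data, such as 75 to 100 mM NaCl. Put wild type on every plate, use seed harvested together, and treat plates as replicates. Measure meristem size and root hairs too, and save week five for repeating any hit. If there's a candidate receptor, get that mutant, since losing it can bypass redundancy among ligands.

For the committee, show the mutant effects with confidence intervals, so they can see how large a change you've excluded. That, the peptide response and a multiplex construct under way make a respectable report.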